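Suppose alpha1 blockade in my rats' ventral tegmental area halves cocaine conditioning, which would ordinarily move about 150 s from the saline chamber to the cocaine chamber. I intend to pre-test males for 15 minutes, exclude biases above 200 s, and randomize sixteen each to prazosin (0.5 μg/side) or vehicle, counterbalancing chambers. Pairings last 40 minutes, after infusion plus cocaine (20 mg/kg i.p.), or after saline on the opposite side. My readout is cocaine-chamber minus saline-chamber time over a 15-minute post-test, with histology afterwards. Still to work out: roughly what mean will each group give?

Our score responds to time in both chambers, so every second moved from the saline side to the cocaine side counts twice. Suppose a rat starts with 400 seconds on each side and 100 in a connecting area. Moving 150 seconds gives us 550 against 250, a difference of 300. Halving the conditioning moves 75 seconds, giving 475 against 325, a difference of 150.

Could starting preferences produce or hide that gap, since we score only the post-test? They would have to differ between groups by about 150 seconds on average. We have excluded biases above 200 seconds, randomized the rats and counterbalanced the chambers, so the expected starting difference is zero in both groups. With a rough individual standard deviation of 100 seconds, sixteen rats per group gives a chance imbalance of around 35 seconds. That adds noise, but is unlikely to create or erase our effect. Subtracting the pre-test scores would leave the expected means the same.

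Could altered movement hide a preference? A sedated rat might sit wherever it was placed, but we infuse during conditioning, so at a later drug-free test that should contribute very little. If prazosin did nothing, both groups would average about 300 seconds, and if cocaine produced no conditioning, both would sit near zero.

On your assumptions, we should expect a mean cocaine-minus-saline score of roughly +300 seconds with vehicle and +150 seconds with prazosin, a gap of about 150 seconds.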